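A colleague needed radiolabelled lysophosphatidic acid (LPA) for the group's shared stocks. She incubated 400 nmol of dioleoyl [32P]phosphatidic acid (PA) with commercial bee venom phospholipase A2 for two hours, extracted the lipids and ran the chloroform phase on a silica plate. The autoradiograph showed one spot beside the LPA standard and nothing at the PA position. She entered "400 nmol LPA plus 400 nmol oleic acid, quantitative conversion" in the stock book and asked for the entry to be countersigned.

The entry should wait, because the plate establishes neither the amount nor the composition. Commercial bee venom enzyme can carry phosphatase activity that turns some new LPA into monoolein. The released 32P passes into the aqueous phase, while the unlabelled monoolein stays in the chloroform. Her film would show a single spot either way.

The evidence for this is qualitative and comes from a fluorescent, ether-linked PA analogue. The phosphatase was inferred, and no typical loss is known, so she should test her own lot.

1. Run a small time course alongside a tube without enzyme. If available, include PA labelled in the glycerol backbone or sn-1 chain, so that monoolein remains traceable.

2. Count the input and both phases. Separate aqueous inorganic phosphate from unextracted LPA by chromatography or by re-extracting the LPA into butanol.

3. Calculate f = (phosphate counts in the digest − phosphate counts in the control) / input counts. If all the PA passed through LPA, 400 nmol gives 400(1 − f) nmol of LPA, 400f nmol of monoolein and 400 nmol of oleic acid before extraction losses.

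4. Develop a second plate in hexane/diethyl ether/acetic acid, about 60:40:1, since neutral lipids crowd the front in phospholipid solvents. Include monoglyceride, diglyceride and fatty acid standards, and stain with primuline. Diglyceride would suggest that PA is losing phosphate too.

5. If monoolein builds up, digest more briefly, reduce the enzyme or try a purer preparation. Where composition matters, isolate the LPA by preparative TLC and stain again. An oleic acid control will not cover monoolein's effects.

6. Measure the recovered LPA by phosphate assay, or divide its counts by the PA's decay-corrected specific activity, which the surviving LPA retains.

Meanwhile, the entry should read "crude LPA containing oleic acid and possibly monoolein". She can drop the last three words if phosphate release and monoolein both prove negligible.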